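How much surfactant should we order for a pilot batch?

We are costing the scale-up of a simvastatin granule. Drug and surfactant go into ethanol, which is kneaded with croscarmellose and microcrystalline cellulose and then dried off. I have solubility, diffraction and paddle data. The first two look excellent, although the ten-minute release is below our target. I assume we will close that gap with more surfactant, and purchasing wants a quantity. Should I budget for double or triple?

**Best answer**

Settle your process before ordering, because you may not need any extra. You are drying the drug in contact with microcrystalline cellulose. Relative to a dry blend, that accelerates some formulations and holds others back. When it holds them back, even a large surfactant increase can do next to nothing, whereas moving the cellulose to the end can roughly double early release. Excellent solubility and diffraction results don't rule this out.

Keep your present quantities and knead the solution with only the croscarmellose. Dry that for a day at 40 °C, sieve it, and tumble in the cellulose afterward. Put it through the paddle test next to your current product and a plain dry blend. Use one sieve cut for both granulations, say 0.3–0.85 mm, so that size doesn't confuse the answer.

Don't skip those comparators. The picture across labs is mixed, and this sequence is backed only by ezetimibe in a surfactant-containing medium, so simvastatin could rank differently.

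Then try 0.25–0.75 parts surfactant per part of drug on the fastest route. Multiply the lowest ratio that meets your target by the pilot drug mass, and give purchasing that figure plus handling losses.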